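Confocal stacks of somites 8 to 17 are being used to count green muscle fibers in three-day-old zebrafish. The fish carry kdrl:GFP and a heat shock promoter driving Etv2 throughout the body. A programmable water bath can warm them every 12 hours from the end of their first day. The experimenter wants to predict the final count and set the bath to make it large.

Program one 30-minute shock at 38.5°C at 24 hours postfertilization, and add more only if a direct comparison supports it. The reason follows from how a fiber comes to be counted.

A fiber must be competent, activate the reporter, and remain alive and fluorescent until imaging. As bookkeeping for n pulses, write

N(n) = C × a(n) × r(n),

where C is the number of competent fibers, a is the fraction activated, and r is the fraction of those retained.

Competence lasts from about 22 to 30 hours. Shocks at 36, 48 and 60 hours therefore recruit no new fibers, so a(4) ≈ a(1), and

N(4) / N(1) ≈ r(4) / r(1).

Extra shocks can thus help only through retention. Intuition says they should, because kdrl is a direct target. But Etv2 normally subsides after specification. Although induced protein fades in about eight hours, its transcript outlasts a 12-hour gap, making the exposure nearly sustained. Under that schedule retention collapses, so expect a robust N(1) and an N(4) near zero. The algebra does not predict this collapse, which rests on qualitative evidence with no settled mechanism.

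Check each term in your own line:

1. Vary the age at one shock to locate competence.
2. Time protein loss, transcript loss and GFP onset.
3. Most importantly, compare N(1), N(2) and N(4), always starting at 24 hours and imaging at 72. Heat siblings without inducible Etv2 equally.
4. Examine retention by tracking fibers, staining for apoptosis and imaging after longer recovery. Record dim native vessels and cardiac edema as well.
5. Verify conversion by lineage labeling and perfusion, since few green fibers become functional vessel cells.

Retention depends on the system. Human cells in culture can convert under several days of constant ETV2, so when moving to new material, also measure continuous induction with and without withdrawal.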